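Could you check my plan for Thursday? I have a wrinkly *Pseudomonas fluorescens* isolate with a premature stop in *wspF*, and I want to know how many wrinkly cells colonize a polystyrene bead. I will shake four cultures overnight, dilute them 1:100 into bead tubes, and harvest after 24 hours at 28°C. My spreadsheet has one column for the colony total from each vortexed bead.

Add columns for smooth and wrinkly colonies, and plate each inoculum as well as each harvest, dispersing clumps first. Smooth variants, probably suppressors that avoid matrix costs, can spread this quickly, and beads do not exclude them. Roughly a third of your colonies could be smooth, so totals would overstate wrinkly attachment.

For each type, colony-forming units per bead = colonies × dilution factor × recovery volume / plated volume. Compare smooth / (smooth + wrinkly) between inoculum and harvest to see when variants accumulated. Evidence for that rough figure is thin, so rely on your own fractions.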